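"Blood flow was no better, so the antiplatelet drug is inactive" can be a mistake. In mice, a brain artery blocked by a bare filament largely reopens on withdrawal, probably leaving little thrombosis to treat. A collagen-coated filament leaves a treatable deficit.

"The neurons survived, so glucose concentration is unimportant" is another. Low levels that are tolerated alone become dangerous alongside a glycolysis inhibitor, possibly because survival needs a minimum fuel flow. Both statements generalise from a system under little load.

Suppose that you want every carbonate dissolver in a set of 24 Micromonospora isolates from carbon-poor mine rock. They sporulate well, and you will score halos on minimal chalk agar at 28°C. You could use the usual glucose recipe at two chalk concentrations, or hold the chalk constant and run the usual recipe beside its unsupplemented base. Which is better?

The first option keeps every culture well supplied, so anything expressed only in want would escape notice.

| Case | Missing challenge | What is underestimated |
|---|---|---|
| Stroke | Lasting clot, probably | Drug benefit |
| Neurons | Inhibited glycolysis | Glucose requirement |
| Mine isolates | Carbon scarcity | Possibly, the number of dissolvers |

These rows share only a pattern. You must learn separately that glucose suppresses clearing by cave Streptomyces on minimal agar, for unknown reasons, while promoting it on dilute nutrient agar. Micromonospora needs checking.

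Choose the second option. Use minimal agar with 2 g/l CaCO₃, without sugar and with 5 g/l glucose. Incubate for four weeks alongside uninoculated plates. An isolate that grows on both but clears only without sugar would demonstrate suppression. Keep all that clear either plate.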